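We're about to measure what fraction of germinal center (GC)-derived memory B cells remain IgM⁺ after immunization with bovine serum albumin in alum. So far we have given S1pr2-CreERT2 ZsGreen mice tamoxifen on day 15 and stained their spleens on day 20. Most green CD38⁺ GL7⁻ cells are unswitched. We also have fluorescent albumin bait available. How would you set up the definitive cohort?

Add a division-history reporter before you score isotypes. Your driver also labels activated cells that go directly to memory, at day 15 and beyond. They may be half your gate and are nearly all unswitched, which inflates your IgM fraction. Bait could enrich them further, and excluding IgM would remove the very GC-derived cells you want to measure.

Cross your line to carry Vav-tTA and Col1a1-tetO-H2B-mCherry. On day 12, give 2 mg doxycycline intraperitoneally, then provide drinking water with 1 g/L doxycycline and 5% sucrose until day 18. With synthesis blocked, mCherry falls by half at every division. Gavage tamoxifen on day 15 and harvest on day 20.

Gate live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets. Place the mCherry cutoff between each spleen's follicular and GC cells, then divide IgM⁺ low cells by all low cells. Report this for predominantly GC-derived memory.

Because other groups' findings are inconsistent, run a pilot to see that GC cells lose mCherry and that low memory cells express more CD80 and PD-L2.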